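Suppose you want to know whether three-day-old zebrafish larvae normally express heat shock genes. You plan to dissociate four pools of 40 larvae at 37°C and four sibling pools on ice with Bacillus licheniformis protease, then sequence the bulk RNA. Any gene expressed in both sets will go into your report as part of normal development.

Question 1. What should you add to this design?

Answer. Homogenize replicate sibling pools immediately, without digestion, to see what intact larvae express. Larvae on ice make less detectable new RNA than at 37°C, but they still transcribe heat shock genes.

Question 2. Why isn't agreement between the two digests enough?

Answer. Warm digestion switches on stress genes, and it's a good bet that cold digestion does too. Any response they share could pass for normal expression.

Question 3. How can you tell which genes the preparation induces?

Answer. One way is to label new RNA with 10 mM 4-thiouridine in the digestion buffers for at least 30 minutes in the dark. Include unlabeled digests and intact larvae labeled for equally long, all in replicate. Treat the extracted RNA with iodoacetamide so that the label reads as T-to-C changes, and mask variants and poorly covered positions. Suspect genes with a higher fraction of converted Ts in digests than in intact larvae. Report heat shock expression as normal only if it stays at intact levels while other genes show that the label got in.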